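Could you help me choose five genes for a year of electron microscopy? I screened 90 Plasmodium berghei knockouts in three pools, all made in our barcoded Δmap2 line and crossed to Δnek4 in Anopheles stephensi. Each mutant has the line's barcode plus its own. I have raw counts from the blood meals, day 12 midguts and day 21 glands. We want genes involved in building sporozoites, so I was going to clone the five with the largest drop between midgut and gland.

Hold off on the shortlist until you have checked the Δmap2 barcode at every stage, and be ready to rescreen in Δhap2. A mutation that removes male fertility can also act after fertilization. In this cross, Δmap2 tends to give a steady half of the reads in blood, then a smaller, erratic share in oocysts and glands. The suspected cause is defective sporozoite development, the very process you want to image. Your largest drops could therefore reflect noise or interactions with the background.

1. In each sample, divide Δmap2 reads by Δmap2 plus target reads. Inheritance predicts 0.5. Keep replicates separate, and use blood to judge ordinary scatter. The evidence is narrow and comes from A. coluzzii, so your own counts must decide.
2. If mosquito values fall or fluctuate widely, regard the ranking as provisional and change lines. Resequencing will not repair a biological effect.
3. Remake about 30 candidates and controls in Δhap2, and pilot them through to glands with the same calculation. Collect blood from day 5 after transfection, once selection is complete, and keep your dissection days.
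4. If the share holds, feed four replicates of about 50 mosquitoes to offset the bottleneck of roughly 20 oocysts each. Passage as little as possible, and set aside mutants starting below about 1%.
5. Express each target as a fraction of target reads alone, and compare both mosquito stages with the matching blood meal. Applying this to your old data prevents general inflation but leaves genetic interactions intact.
6. Verify depletion of known transmission mutants, and run the pool in wild-type parasites to look for interactions in blood.
7. Favor genes that are consistently retained in midguts and depleted in glands, then confirm them as clonal knockouts before booking the microscope.

Midgut counts measure DNA, so they do not prove that sporozoites formed. Your list will also miss genes rescued by the male's intact copy.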